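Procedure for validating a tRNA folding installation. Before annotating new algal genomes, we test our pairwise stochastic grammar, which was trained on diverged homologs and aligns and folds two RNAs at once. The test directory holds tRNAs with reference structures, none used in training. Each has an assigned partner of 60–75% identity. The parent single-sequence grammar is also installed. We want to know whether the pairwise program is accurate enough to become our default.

The partners are 60–75% identical to their targets, which puts them inside the range of about 55–80% where pairwise folding usually helps. Identity matters because a grammar trained on diverged homologs can predict too many pairs when given identical sequences, apparently reading their conserved loops as evidence of pairing. This directory contains no such inputs, so run the ordinary comparison with the assigned partners.

1. Confirm that both grammars were trained on the same structures. Otherwise, a difference in training data could pass for a benefit of the second sequence.

2. Fold each target alone with the single-sequence grammar. This establishes the accuracy available without comparative information.

3. Fold each target with its assigned partner. At this divergence, compensating changes in stems can provide real evidence for pairing while the sequences remain similar enough to align.

4. Score only the target's structure in both runs, using the same rule for a correct pair. Including the partner would mean judging the programs on different molecules.

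5. Report sensitivity, which is correct pairs divided by reference pairs, and positive predictive value, which is correct pairs divided by predicted pairs. Keep them separate, since one reveals missed pairs and the other reveals false ones.

6. Resample the targets to estimate the uncertainty in each difference. A gap of a point or two may reflect only which tRNAs happened to be included.

7. Adopt the pairwise program for partners in this range if it clearly improves both measures. Gains on the order of twenty points are plausible, but that expectation rests on limited evidence, so let your own scores decide.

An improvement here can be taken at face value as the benefit of folding with a diverged homolog. Record the identity range beside the scores so that later users know which inputs the validation covers.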